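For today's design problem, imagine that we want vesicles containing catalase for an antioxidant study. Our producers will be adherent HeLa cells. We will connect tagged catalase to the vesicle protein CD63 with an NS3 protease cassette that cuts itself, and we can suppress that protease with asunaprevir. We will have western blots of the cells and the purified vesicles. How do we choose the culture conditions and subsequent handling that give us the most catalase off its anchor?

It is tempting to treat this protease as a switch: hold it off in culture, then purify and warm to turn it on. With Cre in suspension 293 cells, that leaves the cargo attached. Vesicles made under asunaprevir contain almost nothing but fusion. Leave the drug out and you get cleaved Cre, with some fusion left over. Warm either kind for up to 72 hours and you gain no appreciable release.

How does cargo get aboard with the protease active? Perhaps cutting is slow enough for the fusion to reach a budding vesicle first. But cutting might also happen during isolation or lysis, so that remains a possibility only.

Nobody can promise you the same pattern for catalase in HeLa cells, so here is how you decide. Transfect in serum-free medium, with one culture drug-free and a smaller one given 3 µM asunaprevir. Add a culture expressing catalase without an anchor. Collect at 48 hours, and stay at 4°C through differential centrifugation, iodixanol flotation and a PBS wash.

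Now comes the comparison that matters most. Split both anchored preparations, keeping one portion at −80°C and warming the other, say for 24 hours at 37°C. Blot equal amounts of vesicles from all four, alongside the cells. The drug-treated sample helps you locate the fusion, and the unanchored protein in cells marks free catalase. If unanchored catalase turns up in vesicles too, suspect contamination or passive loading.

Next, try proteinase K with and without detergent. Cargo digested only when detergent is present was enclosed, although you still won't know when it was cut. Delivery to recipient cells needs its own experiment.

If cleaved catalase is scarce, try the C1A/S155D DnaB mini-intein, which gives more cleaved cargo with Cre, and blot again. Otherwise, take the drug-free, unwarmed preparation forward, unless one of the other three actually shows more cleaved catalase.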